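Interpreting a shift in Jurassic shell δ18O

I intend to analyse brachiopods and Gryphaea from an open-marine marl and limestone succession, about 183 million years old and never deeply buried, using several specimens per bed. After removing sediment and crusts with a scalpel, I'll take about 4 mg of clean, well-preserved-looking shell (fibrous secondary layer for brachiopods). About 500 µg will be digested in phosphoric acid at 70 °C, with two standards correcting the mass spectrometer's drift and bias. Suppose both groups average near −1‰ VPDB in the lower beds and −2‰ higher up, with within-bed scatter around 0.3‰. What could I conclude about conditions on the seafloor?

I'm comparing upper shells with lower shells, so I need to ask what else could differ between them. Acid fractionation and instrument bias should cancel, since all are calcite treated alike and corrected against the same standards. A fixed biological offset also cancels within each group, and both groups show the same shift. With several specimens per bed, 1‰ stands well clear of the 0.3‰ scatter.

Could the upper beds simply be more altered? Burial cement is usually isotopically light, and a good appearance doesn't exclude it. But if the cement were roughly −6‰, I'd need about a fifth of the upper shell material to be replaced, to a similar degree in two different shell structures. Shallow burial, resistant low-magnesium calcite and modest scatter make that unlikely. Checking a subset by electron microscopy and for manganese and iron would support this.

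The seawater itself is the term that needn't cancel, because shells record both its temperature and its δ18O. Producing the whole shift with runoff would take freshening of roughly four to six salinity units, depending on the freshwater composition. That is a lot for open-marine bottom water that continues to support brachiopods. Loss of whatever land ice existed is also unlikely to supply 1‰ in the Early Jurassic. A few tenths from changing water composition remain plausible, however, and would alter the estimate by about a degree.

I'd conclude that the seafloor most likely warmed by about 4 °C, assuming roughly constant seawater δ18O. Taking the conventional ice-free value of −1‰ VSMOW gives approximately 16 °C below and 20 °C above, with the absolute temperatures less certain than their difference. That would fit early Toarcian warming, although I'd report it as local bottom-water change and check the facies for shallowing before attributing all of it to climate.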